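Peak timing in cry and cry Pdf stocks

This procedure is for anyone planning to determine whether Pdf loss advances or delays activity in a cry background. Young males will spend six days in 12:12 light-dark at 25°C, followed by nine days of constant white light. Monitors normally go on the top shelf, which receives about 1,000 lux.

The shelf's 1,000 lux matters. There, cry Pdf flies can appear roughly six hours early, though they peak about six hours late in dim light.

1. Add 30 and 300 lux groups, metering at the tubes, to expose this dependence.
2. Include both genotypes, background-matched, at every level. Controls alone barely respond to brightness.
3. Fit individual cosine peaks on constant-light day two, ahead of rhythm loss.
4. Compare circular means of clustered peaks, because times wrap at midnight.
5. Label every advance or delay with its intensity.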